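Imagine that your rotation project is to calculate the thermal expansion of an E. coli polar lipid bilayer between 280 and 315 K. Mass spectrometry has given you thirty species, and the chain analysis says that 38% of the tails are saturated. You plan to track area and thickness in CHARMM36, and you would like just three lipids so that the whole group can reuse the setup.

Most of you would pick palmitoyl and 18:1 Δ11 for everything. But your membrane is now half saturated, and it has lost the odd lengths and bends that kept neighbours from lining up. Cool it and it may start ordering, which distorts the very slope you wanted.

So total the saturated, unsaturated and cyclopropanated chains, and preserve those totals along with the headgroups. Then replace Δ11 with Δ9. Yes, that is the non-native isomer, but a bend near the middle spoils packing better and stands in for the missing diversity.

Begin with 72% POPE, 23% PG with two cy17:0 cis-9,10 tails, and 5% cardiolipin with one cy17:0, one oleoyl and two palmitoyls. Notice that the PG has no saturated tail. That is how you get down to 39%.

Laboratories disagree about how well this carries over, so test it against your full mixture across the range, repeating microsecond runs at 280 K. Overlay area, thickness and trans fraction. Do the values and slopes agree, and do the lines stay straight? Tell whoever reuses it that you validated structure only.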